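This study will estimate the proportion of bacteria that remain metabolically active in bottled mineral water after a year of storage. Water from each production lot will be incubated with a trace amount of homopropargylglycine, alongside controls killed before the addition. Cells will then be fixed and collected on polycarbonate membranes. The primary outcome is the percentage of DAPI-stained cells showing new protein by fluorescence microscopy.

Because starved cells label weakly, routine preparation would bias this outcome downwards. Membranes will undergo copper click labelling without agarose, using 5–10 µM fluorescent picolyl azide for 30 minutes. Prior embedding would roughly double background, and standard azide could halve detection. Any embedding will follow labelling. Cells will be transferred by drying membranes face down on 3% gelatine-coated slides and peeling them off, reducing background around threefold. The positivity threshold will admit under 2% of killed cells. These expectations come from limited marine evidence, so spare membranes will first be checked for contrast and recovery.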